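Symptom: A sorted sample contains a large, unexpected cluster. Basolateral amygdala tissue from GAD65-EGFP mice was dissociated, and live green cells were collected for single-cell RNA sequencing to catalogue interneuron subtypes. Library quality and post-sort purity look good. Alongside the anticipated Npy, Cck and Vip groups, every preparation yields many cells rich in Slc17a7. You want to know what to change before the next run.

Likely cause: The reporter labels these cells. Its preference for interneurons in cortex does not hold in the basolateral amygdala, where about one fluorescent cell in three appears to be a principal neuron. Cleaner sorting will not remove cells that are themselves green.

Confirm it: Stain intact sections from several animals for CaMKII together with interneuron markers. Calculate p as CaMKII-positive green cells divided by all green cells scored. Add Slc17a7 and Gad1 in situ hybridization if possible, because the one-in-three expectation depends on a single antibody.

Remedy: Classify each sequenced cell by Slc17a7 versus Gad1, Gad2 and Slc32a1. Report the glutamatergic cluster as a labeled population instead of writing it off as carryover, and keep ambiguous cells in their own category. For N interneurons, collect at least N/(1 − p) green cells, or about 1.5N until p is known.

Final check: Compare the sequenced excitatory share with p. Dissociation and gating will cause some difference, but a share near zero suggests selective recovery or misclassification. See whether adding the ambiguous cells alters your conclusions.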